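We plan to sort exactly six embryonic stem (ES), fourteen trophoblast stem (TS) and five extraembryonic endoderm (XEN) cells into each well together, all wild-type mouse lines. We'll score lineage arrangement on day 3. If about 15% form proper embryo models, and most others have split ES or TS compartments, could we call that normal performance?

Two cell types sharing one partner raises the possibility of displacement, much as abundant random DNA may draw a protein away from a labelled probe. That requires enough competitor to use up the partner. XEN binds ES more strongly than TS does, and about ten cells can envelop it and exclude TS, though labs' results vary and your planned scoring will show what your lines do.

You are depositing exactly five, which is too few to cover a normal ES cluster during sorting. So yes, that would be ordinary performance. Split compartments are a separate failure, linked to variable cadherin expression. Keep your numbers, score as planned, and report the yield as typical.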